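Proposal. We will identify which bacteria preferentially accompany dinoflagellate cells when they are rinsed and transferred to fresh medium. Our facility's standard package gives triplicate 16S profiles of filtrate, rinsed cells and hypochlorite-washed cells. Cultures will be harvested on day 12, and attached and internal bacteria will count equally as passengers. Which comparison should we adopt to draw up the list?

Review. A design with a stripping step raises the possibility of mistaking what is lost for what was outside. Bleach can cut an algal endosymbiont from a third of reads to under 5%, conceivably by damaging internal DNA or by removing an extracellular stage, which leaves its location undecided without imaging.

That may well happen in your samples, but it cannot change your list. A passenger qualifies on either side of the wall, and the cells being transferred are only rinsed. Use the ordinary comparison of rinsed cells with filtrate, and report taxa consistently enriched on the cells as closely associated. This aim needs no microscopy.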